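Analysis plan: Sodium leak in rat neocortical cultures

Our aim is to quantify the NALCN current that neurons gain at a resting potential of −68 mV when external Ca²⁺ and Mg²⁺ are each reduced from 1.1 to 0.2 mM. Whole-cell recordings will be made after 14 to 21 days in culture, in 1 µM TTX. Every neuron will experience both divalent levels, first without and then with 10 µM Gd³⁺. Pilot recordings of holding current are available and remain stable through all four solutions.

The primary estimate will be derived from current at −100 mV. Near rest, reduced divalents can recruit a voltage-dependent outward current that shares NALCN's sensitivity to Gd³⁺. Subtraction there may recover as little as a third of the gain on average, regardless of sample size. Evidence for this outward current is limited, so we will assess it in our own cells.

**Acquisition.** Neurons will be held at −70 mV and stepped for 50 ms to −100, −90, −80, −70, −60 and −50 mV, with no leak subtraction. We will average the last 5 ms and also record steady current at −68 mV.

**Subtraction.** At every voltage, each neuron will yield D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. Cells with null or outward resting responses will be retained.

**Diagnosis.** Contamination will be identified by reversal well below 0 mV or by outward current that rises and then inactivates at −60 to −50 mV. Should D(V) instead be linear and project to zero near 0 mV, the direct resting measurement will become primary.

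**Estimation.** Taking NALCN's reversal as 0 mV, we will require D(V)/V to plateau at the most negative steps. Failure will prompt deeper steps and classification as unresolved. Otherwise, the resting gain will be D(−100) × (−68)/(−100), or 0.68 × D(−100). No regression will include contaminated voltages.

**Interpretation.** Scaled and net resting currents will be presented together. Their difference represents the opposing current only if NALCN is ohmic. The scaled value will be described as a rough estimate that sets no upper limit. In expression systems, NALCN can lose conductance on hyperpolarization, which could make our value almost threefold too small, and deeper anchors could increase the error. We will flag inward current that decays during steps, although neither steady traces nor a plateau establishes constant conductance up to rest. Conversely, other Gd³⁺ targets could inflate the value, so definite attribution will await knockdown.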